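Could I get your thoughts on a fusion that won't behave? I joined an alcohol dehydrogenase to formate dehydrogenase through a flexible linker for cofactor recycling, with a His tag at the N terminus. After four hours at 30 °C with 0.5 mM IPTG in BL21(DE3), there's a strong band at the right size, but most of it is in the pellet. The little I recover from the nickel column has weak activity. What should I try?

Most likely it's being made faster than it can fold. Induce at OD600 0.6 with 0.1 mM IPTG overnight at 16 to 18 °C. Express each enzyme alone alongside, and assay both activities in cleared lysates.

- If everything stays insoluble, coexpress GroEL/ES or add SUMO or MBP.
- If only the fusion struggles, suspect clashing oligomers, since FDH is dimeric and ADHs are usually dimers or tetramers. Reverse the order and try a longer or rigid linker.
- If only ADH activity is low, check its metal requirement. For zinc enzymes, add 0.1 mM zinc sulfate to the culture.
- If activity disappears during purification, desalt promptly into buffer with 10% glycerol and 1 mM DTT.

Failing that, coexpress them unfused, which usually recycles cofactor perfectly well.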